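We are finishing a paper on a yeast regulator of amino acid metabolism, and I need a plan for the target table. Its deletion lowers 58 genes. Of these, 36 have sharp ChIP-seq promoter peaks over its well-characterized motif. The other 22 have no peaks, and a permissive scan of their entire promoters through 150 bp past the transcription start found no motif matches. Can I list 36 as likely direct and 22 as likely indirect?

ChIP can leave occupied sites without peaks, so a missing peak alone is weak grounds for calling a gene indirect. That matters when a responsive gene has a recognition motif, particularly near its transcription start, where the factor could be sitting undetected. Your scan covered that region, including the downstream side, and found no match at any of the 22. There is no candidate site to follow up, and your split is the right one.

Go ahead with the usual table. Give each gene's fold change and adjusted P value. For the 36, add the peak summit and motif position, and label them likely direct. Label the 22 likely indirect, noting that they lack both a peak and a motif.

In the methods, state the growth conditions, peak threshold, motif model, score cutoff and scanned interval, so readers can reproduce both groups. Keep the word "likely" in each heading, since these are inferences from binding and expression. You need no additional binding experiment to support this classification.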